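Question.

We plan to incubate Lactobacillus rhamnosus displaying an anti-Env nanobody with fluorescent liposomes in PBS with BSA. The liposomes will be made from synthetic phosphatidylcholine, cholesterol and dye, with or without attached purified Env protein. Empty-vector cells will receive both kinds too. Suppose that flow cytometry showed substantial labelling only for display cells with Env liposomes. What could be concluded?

Model answer. A comparator made by omitting one component may keep activity of its own and so conceal part of an effect. An inactivated synaptic blocker, for instance, can slightly change branching in the fly neurons where it serves as a control. With lactobacilli, cell-derived Env-deleted particles can adhere more than Env-bearing ones and exaggerate background, probably because their producer-cell glycoproteins bind bacterial lectins.

That route requires sugars on the control particle. These control liposomes never came from a cell, and none of their ingredients carries a sugar. Their low labelling in the supposed result also leaves little background to overstate.

The ordinary reading stands, and capture depends on both Env and the nanobody. Keep the buffer as planned, report all four values, and quantify capture as display minus empty-vector labelling with Env liposomes.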